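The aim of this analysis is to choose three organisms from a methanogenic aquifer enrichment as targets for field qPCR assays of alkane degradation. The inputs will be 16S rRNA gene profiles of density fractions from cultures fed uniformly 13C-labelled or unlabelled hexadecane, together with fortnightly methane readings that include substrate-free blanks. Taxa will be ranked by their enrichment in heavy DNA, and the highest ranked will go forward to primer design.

Methanogenic cultures can consume fully labelled hexadecane many weeks later than ordinary hexadecane, although kinetic isotope effects are small. A ranking from same-day samples could therefore reflect growth stage and miss true degraders. Each treatment will instead be harvested on reaching 60% conversion, calculated as moles of blank-corrected methane divided by 12.25 times the moles of hexadecane added. Labelled cultures will be allowed twice the customary incubation. Only pairs at comparable conversion will enter the ranking. Because the delay is sparsely documented, we will overlay both methane curves to check for it.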